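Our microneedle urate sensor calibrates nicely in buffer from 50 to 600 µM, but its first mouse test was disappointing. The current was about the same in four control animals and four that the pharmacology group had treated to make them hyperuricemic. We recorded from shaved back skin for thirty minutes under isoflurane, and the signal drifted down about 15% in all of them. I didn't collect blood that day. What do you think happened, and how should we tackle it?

My best bet is that the treated mice weren't hyperuricemic while you recorded. If they received injected oxonate, urate usually peaks within one to two hours and then fades. One to three days of oral oxonate alone may give little rise, though this varies between labs, so ask what was given, how and when, and whether plasma urate was checked. Normal mouse urate can also fall below your lowest standard, so both groups may have given mostly background.

Next I'd suspect poor insertion, since mouse skin is loose and deflects easily. Support a skin fold, use an applicator and confirm punctures afterward with methylene blue. Ascorbate could also be masking the difference, so test 50 to 100 µM on the bench and, if the sensor is enzymatic, subtract an enzyme-free electrode. The shared drift suggests settling, fouling or cooling, so keep mice at 37 °C and recalibrate after removal.

Extend your calibration down to 10 µM, then use three or four mice as their own controls. Record a stable baseline, give potassium oxonate at 250 to 300 mg/kg intraperitoneally, and follow for 90 minutes, sampling blood at 0, 45 and 90. Chill and spin it immediately, because urate rises in standing mouse blood.

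Flat plasma urate points to the model, while rising plasma urate with a flat current points to the sensor. In that case, troubleshoot in excised skin equilibrated with known urate concentrations before using more animals.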